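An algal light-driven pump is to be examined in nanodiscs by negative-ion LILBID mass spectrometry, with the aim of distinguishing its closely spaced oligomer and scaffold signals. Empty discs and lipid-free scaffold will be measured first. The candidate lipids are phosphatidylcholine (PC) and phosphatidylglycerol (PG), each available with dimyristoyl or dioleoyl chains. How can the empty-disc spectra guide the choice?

Each retained lipid adds its mass, m, to a scaffold ion. Ions carry differing numbers, so the peak spreads. Approximating its half-height width on a mass scale as W = W(bare) + Nm gives N = [W − W(bare)]/m, a measure of spread.

Headgroup charge suggests a larger N for PG, wrongly. Dioleoyl PG matches dioleoyl PC, while dimyristoyl PG gives about half the N of dimyristoyl PC. Their masses are similar, so the added width roughly halves too.

Choose dimyristoyl PG, once the pump proves active and correctly oligomerized in it.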